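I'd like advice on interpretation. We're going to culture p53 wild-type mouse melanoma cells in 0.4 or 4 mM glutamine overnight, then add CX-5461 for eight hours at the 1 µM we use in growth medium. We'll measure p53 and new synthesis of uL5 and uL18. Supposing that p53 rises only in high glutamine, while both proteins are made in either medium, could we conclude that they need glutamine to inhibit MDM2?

Your argument would rest on a negative obtained at a single strength, one selected under more favourable conditions. Where thresholds differ, that strength can fall between them and make a graded difference look all-or-none. People studying neuron migration meet this when a protein coating repels one cell type and appears to do nothing to another, which nevertheless gathers on a fivefold stronger coating.

Your low-glutamine cells might be that second type. Continued uL5 and uL18 synthesis would argue against failed translation, but wouldn't show that the drug had depleted pre-rRNA and left those proteins unassembled. You could be blaming a step that was never called upon.

In glutamine-deprived colorectal cancer cells, 1 µM can fail to lower pre-rRNA at all, while about 10 µM restores both the fall and p53 accumulation. The resistance is unexplained. Suppression of p53 occurs at 0.4 mM too, though rescue in your line needs testing. Add 3 and 10 µM in both media, and measure pre-rRNA by RT-qPCR of the 5′ external transcribed spacer against each medium's vehicle. If neither readout moves, suspect the dose. Turn to MDM2 regulation if pre-rRNA falls while p53 stays put.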